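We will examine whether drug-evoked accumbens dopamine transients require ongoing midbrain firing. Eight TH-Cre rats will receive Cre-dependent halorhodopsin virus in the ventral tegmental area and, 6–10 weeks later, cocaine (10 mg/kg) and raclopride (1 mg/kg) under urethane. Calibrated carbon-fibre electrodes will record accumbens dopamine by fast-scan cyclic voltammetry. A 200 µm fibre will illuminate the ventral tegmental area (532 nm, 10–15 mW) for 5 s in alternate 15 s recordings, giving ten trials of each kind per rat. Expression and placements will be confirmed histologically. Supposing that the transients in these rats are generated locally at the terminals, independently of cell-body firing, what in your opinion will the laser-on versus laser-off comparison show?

Let's start with what the electrode sees, which is dopamine oxidising at a carbon surface in the accumbens. Cocaine slows its clearance and raclopride removes D2 feedback. Halorhodopsin hyperpolarises the illuminated cell bodies, but if release is generated at the terminals independently of them, we have silenced something the transients don't need.

Could the light lower the signal anyway? Light striking a carbon fibre can shift its current, and light reaching opsin-bearing terminals could inhibit them directly. But our fibre is roughly 7 mm from the electrode, and green light falls off steeply within about a millimetre of brain. Very little arrives, and a stray background shift would lack dopamine's characteristic voltammogram.

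We should also consider heat. At 10–15 mW for 5 s, we might warm tissue near the tip by very roughly a degree. That can alter midbrain firing, but we have supposed that firing is irrelevant to these transients, and the warming will not reach the accumbens appreciably. Neither optical route is large enough to create a convincing suppression.

So we expect transients to continue through illumination, with essentially the same frequency and amplitude in laser-on and laser-off trials, and no consistent rebound in transients at light offset. Failed inhibition would look the same, since histology confirms expression but not silencing. To argue back from that null to local generation, we would need evidence that the light stopped firing, but the prediction itself is no difference.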